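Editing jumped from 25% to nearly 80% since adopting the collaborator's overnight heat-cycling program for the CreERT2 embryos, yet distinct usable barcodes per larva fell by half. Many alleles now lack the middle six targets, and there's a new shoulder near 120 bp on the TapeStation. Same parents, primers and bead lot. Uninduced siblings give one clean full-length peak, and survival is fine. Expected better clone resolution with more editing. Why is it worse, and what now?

You're most likely overediting. Overnight cycling edits many more cells but favors large deletions, so it suits an edited-or-unedited readout better than clone tracing. With more Cas9 activity, targets are cut simultaneously and the DNA between them drops out. That erases earlier edits and makes unrelated clones look identical. The 120 bp shoulder is probably these collapsed arrays, since primer dimers should also appear in the uninduced siblings.

Two things could add to the loss:

- Short alleles amplify preferentially and crowd out informative ones, which also inflates the 80%. Use UMIs and the fewest PCR cycles you can.
- Editing may now finish earlier, marking fewer founders. A few large clones in each larva would suggest this, and a later shock would help.

First check whether the predicted size of the six-target deletion matches the shoulder, allowing for adapters, and whether the same junctions recur across larvae. Then split one clutch among your old program, one 30 minute shock at 37 to 38°C, the overnight program cut to a quarter and to half of its cycles, and the full program. Two or three widely spaced shocks may differ little from one, and shortened cycling isn't certain to give a useful middle ground. Keep 4-OHT constant and sequence about ten larvae each. Choose by distinct usable barcodes at equal read depth, rather than percentage edited. If nothing beats the old program, go back to it.

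For existing data, score each large deletion as one event, exclude recurrent ones from clone calls, and report the fraction too short to map. Removing the shoulder with beads would only hide those cells, as their lost information can't be recovered.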